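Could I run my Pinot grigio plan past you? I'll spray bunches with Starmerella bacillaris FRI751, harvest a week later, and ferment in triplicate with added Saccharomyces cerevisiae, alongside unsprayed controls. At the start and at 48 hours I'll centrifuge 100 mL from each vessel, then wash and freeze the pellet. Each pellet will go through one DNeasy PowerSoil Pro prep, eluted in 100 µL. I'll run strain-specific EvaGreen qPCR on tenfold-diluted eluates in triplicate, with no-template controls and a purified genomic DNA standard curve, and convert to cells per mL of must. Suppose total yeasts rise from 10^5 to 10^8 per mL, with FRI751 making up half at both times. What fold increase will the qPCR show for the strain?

Your strain really rises from 5 × 10⁴ to 5 × 10⁷ cells per mL, or 1,000-fold. For the qPCR to show that, the prep must recover the same fraction of its DNA at both times, so it's worth working out what goes into each tube.

The first pellet holds 10⁷ yeasts. At roughly 10 to 25 fg of DNA per cell, that is 0.1 to 0.25 µg, a comfortable load. The second holds 10¹⁰ yeasts, with roughly 100 to 250 µg of DNA in perhaps half a gram of wet cells, before counting grape solids. The kit is designed for about 250 mg of soil, and a small silica column binds a few tens of micrograms at most. You would crowd the bead tube, reducing lysis, and probably exceed the column's capacity several times over. DNA from the other yeasts competes for that capacity, so FRI751 gets only about half of a capped yield. A twofold change in recovery would already matter, and five- to tenfold is plausible.

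Inhibition by grape phenolics is a smaller concern, given the washing, the kit's inhibitor removal and your tenfold dilution. However, dilution cannot restore DNA lost during extraction. Your purified DNA standards also bypass that step, so the curve and triplicates could look excellent while the late count is badly low.

I would expect an apparent increase well short of 1,000-fold, roughly 100-fold to a few hundredfold, with the exact figure set by the prep's ceiling. To avoid this, extract only 0.1 to 1 mL at 48 hours, giving 10⁷ to 10⁸ cells, keep 100 mL at the start, and correct for the volumes. Make your standards by putting known FRI751 numbers in must through the whole extraction, and check that two input volumes of the 48-hour sample give the same count per mL.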